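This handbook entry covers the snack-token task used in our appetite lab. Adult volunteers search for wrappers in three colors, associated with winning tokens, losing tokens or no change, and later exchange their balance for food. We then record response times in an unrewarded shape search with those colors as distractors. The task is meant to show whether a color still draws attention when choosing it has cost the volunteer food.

1. Score every error and timeout as zero. Fining misses more heavily than hits makes finding the loss color profitable, so its capture could reflect reward.

2. Attach losses to hits. Loss hits remove a token 80% of the time and add one otherwise. Gain hits reverse this, and neutral hits pay nothing. Expected hit payoff minus miss payoff is then −0.6, +0.6 and zero.

3. Say only that tokens can be won or lost. People mostly keep responding with small cash stakes, but food may differ, so pilot accuracy and timeouts by color and block.

4. Always present the color with the fewest hits, randomizing ties. This prevents unequal practice from weakening loss capture.

5. Test all three colors and a condition with none. Confirm gain capture against neutral, which controls for target history. Compare gain with loss, and obtain a Bayes factor for loss versus neutral.

6. Ask what changed the balance, and test whether mentioning color interacts with distractor condition. Purposely skipping loss targets predicts capture, especially among those volunteers. Null findings only weaken that explanation.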